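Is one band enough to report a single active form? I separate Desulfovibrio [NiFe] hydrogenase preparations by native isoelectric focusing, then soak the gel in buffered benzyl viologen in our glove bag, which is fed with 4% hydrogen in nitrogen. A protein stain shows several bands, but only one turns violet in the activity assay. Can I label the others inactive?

Violet bands arise where enzyme passes electrons from dissolved hydrogen to the dye, so the pattern depends on your gas. Yours supplies only about 30 µM, which may leave even a major form unstained, however you separated it.

Seal a fresh gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% hydrogen at a safely vented station, and keep it under that gas until no new bands appear. Count forms from that gel. The evidence comes from just one enzyme, so check yours against an otherwise identical gel stained in the bag.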